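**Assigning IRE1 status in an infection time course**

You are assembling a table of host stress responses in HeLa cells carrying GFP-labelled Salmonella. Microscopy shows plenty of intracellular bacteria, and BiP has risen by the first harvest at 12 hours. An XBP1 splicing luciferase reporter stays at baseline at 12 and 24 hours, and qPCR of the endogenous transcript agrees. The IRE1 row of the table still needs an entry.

Enter "undetermined" for now, and give kinase signalling and splicing their own rows.

**Why:** Both of your assays require RTCB to ligate the RNA that IRE1 cuts. Salmonella can lower this ligase, and both may read negative while phosphorylated IRE1 is activating JNK through TRAF2. XBP1 target genes share that blind spot, and tunicamycin in uninfected wells cannot expose it. BiP is a late, general stress marker.

**What to do:**

1. Start sampling much earlier. Take RNA and protein at about 1, 4, 8 and 20–24 hours, with a mock for each and phosphatase inhibitors in the protein lysis buffer.
2. Above all, immunoblot IRE1 phosphorylated at Ser724 and total IRE1. Divide phospho by total, then divide the infected value by the matching mock value. Use knockdown to authenticate the band and replicate scatter to choose a cutoff.
3. Follow RTCB protein, phospho/total JNK and XBP1 splicing across the same series.
4. Establish whether IRE1 drives JNK, which has several inputs. Run independent siRNAs beside the kinase inhibitor KIRA6 (0.5 µM) and the RNase inhibitor 4µ8C (25 µM). Expect a kinase-driven response to persist only with 4µ8C. The siRNAs are essential because KIRA6 also affects the RNase and other targets.
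5. Where the readouts conflict, consider challenging infected wells with tunicamycin to see whether they can splice. Sorting by GFP can separate their response from that of bystanders.

**Filling in the table:** For each harvest, enter "IRE1 active" if phosphorylation rises reproducibly, preferably with IRE1-dependent JNK activation. Enter "RNase active" if IRE1-dependent splicing rises. Reserve "no detectable activation" for flat phosphorylation and flat splicing with sound controls.

**Cautions:** Phosphorylation cannot prove cleavage, and blaming RTCB would require a rescue experiment. This behaviour is not seen consistently across labs, so verify it with your own paired measurements.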